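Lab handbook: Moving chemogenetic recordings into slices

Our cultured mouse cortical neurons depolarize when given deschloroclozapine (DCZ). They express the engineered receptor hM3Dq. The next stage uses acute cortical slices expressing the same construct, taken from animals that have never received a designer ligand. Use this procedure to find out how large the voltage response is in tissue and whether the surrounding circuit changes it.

A dose that works in culture can fail in tissue when neighboring cells already release enough agonist to saturate the response. However, hM3Dq is essentially insensitive to native acetylcholine, and the brain makes no DCZ. There is no endogenous supply to suppress, so run the ordinary comparison.

1. Match the DCZ concentration, temperature, and recording solutions to those used for cultures, because each can alter the response.

2. Record a stable baseline from a reporter-positive cell. Use a fresh slice for each application, because the effect can outlast washout.

3. Apply DCZ and measure the potential between spikes at fixed times, allowing for penetration into the slice. Subtract the baseline so that each cell serves as its own reference.

4. Include vehicle applications and slices without the receptor to reveal drift and off-target effects.

5. Repeat with glutamate and GABA receptor antagonists. A change in the DCZ response points to a synaptic contribution.

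6. Check expression and drug access before interpreting any remaining difference, since either can make a slice respond weakly.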